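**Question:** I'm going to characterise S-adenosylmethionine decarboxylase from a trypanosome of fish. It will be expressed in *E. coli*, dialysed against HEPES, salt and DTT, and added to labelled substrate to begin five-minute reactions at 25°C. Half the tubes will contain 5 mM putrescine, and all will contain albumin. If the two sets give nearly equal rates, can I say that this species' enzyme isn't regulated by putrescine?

**Best answer:** You would be judging an unfamiliar system after one brief exposure. That works for quick responders, but it lumps slow ones together with those that never respond. Electrophysiologists run into this when a channel blocker that acts promptly in thin, warm slices needs over an hour in thick, cool ones, probably partly through slow penetration, and sensitive cells get labelled resistant.

Your dialysed protein gets five minutes with putrescine, so you could be announcing a species difference that is really a lag. The *Trypanosoma brucei* enzyme seems to have such a lag even at millimolar putrescine. It reportedly reaches maximal stimulation after two hours' preincubation at 37°C, with its basal rate unaffected.

Whether yours behaves that way needs checking. Hold substrate-free enzyme at 25°C with and without putrescine, and start short assays with substrate at 0, 30, 60, 120 and 180 minutes. Plot the arms separately, since a falling control can mimic a growing stimulation. Two flat, matching lines would support insensitivity under these conditions. If the putrescine line rises, preincubate both arms long enough to reach its plateau in all later assays.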